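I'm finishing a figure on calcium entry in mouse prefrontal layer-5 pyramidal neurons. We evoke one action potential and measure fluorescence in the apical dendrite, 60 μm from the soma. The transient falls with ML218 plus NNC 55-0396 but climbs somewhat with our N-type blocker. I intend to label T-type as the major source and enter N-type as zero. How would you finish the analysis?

Subtracting drug from control treats the difference as the blocked channel's influx, which fails when the drug reshapes the spike. Both your labels are at risk. The T-type mixture can reduce spike height, probably cutting entry through other channels. N-type block can deprive BK potassium channels of activation, prolonging the spike enough to conceal real N-type influx. Neither effect is universal across labs, so verify them yourself.

First, repeat each application while imaging a voltage dye at 60 μm, at 20 kHz, in 8–10 cells. Compare heights, then subtract peak-aligned control traces from drug traces. Widening beyond baseline noise within 0.5 ms after the peak points toward tight BK coupling.

Next, block BK with 1 μM iberiotoxin before adding the N-type blocker, and calculate 1 − (signal in both)/(signal in iberiotoxin). If coupling explains the climb, expect a fall instead, perhaps by a fifth. That value belongs to the widened spike.

Finally, if the T-type mixture lowers the spike, report that alongside the calcium loss, drop "major source" and try a chemically different blocker.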